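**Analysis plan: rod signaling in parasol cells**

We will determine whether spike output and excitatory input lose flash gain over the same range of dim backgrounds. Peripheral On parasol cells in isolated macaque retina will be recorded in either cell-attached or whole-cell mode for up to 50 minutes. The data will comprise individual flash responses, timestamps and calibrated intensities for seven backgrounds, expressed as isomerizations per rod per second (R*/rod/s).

**Dark data.** Only trials collected before the tissue's first background will define dark gain, and several flash strengths will be reported. Nonlinear suppression makes this gain strength-dependent and slightly lower than peak gain. Prior illumination can raise it despite negligible bleaching, so subsequent dark trials will serve neither for normalization nor for quality control. Because recovery is not well characterized, this rule also applies after dark rests.

**Stability.** A fixed flash on 0.05 R*/rod/s will be presented directly after the dark series and after each test background. Gain will be the baseline-subtracted response divided by flash strength, assessed once it levels off. Segments will be excluded when reference gain departs persistently from its first value by more than trial variability explains. This background is a working convention, so we will confirm linearity with two flash strengths.

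**Outcome.** We will express gains relative to the reference and fit G = Gmax/(1 + I/I0) against background I, with both parameters free. The halving background I0, expected to be roughly 0.1 R*/rod/s, will be compared between recording modes.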